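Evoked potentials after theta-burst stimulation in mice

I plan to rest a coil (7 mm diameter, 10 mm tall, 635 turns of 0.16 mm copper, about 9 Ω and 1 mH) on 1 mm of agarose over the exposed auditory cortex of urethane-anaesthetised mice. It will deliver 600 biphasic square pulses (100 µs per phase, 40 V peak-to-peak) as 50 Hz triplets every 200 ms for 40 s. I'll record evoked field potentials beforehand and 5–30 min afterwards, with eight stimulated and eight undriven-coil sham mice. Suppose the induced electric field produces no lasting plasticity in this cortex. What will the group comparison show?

Your undriven sham doesn't reproduce coil heating, so that is worth estimating, since temperature changes evoked potentials. The coil's time constant is about 110 µs, so at ±20 V the current reaches only about 1.3 A. Each biphasic pulse dissipates roughly 1.3 mJ, giving about 0.8 J over the train. The resistance implies around 10 m of wire, or 2 g of copper, which would warm by roughly 1 °C even with no heat loss. Beneath the agarose, perfused cortex should see only a fraction of that, fading over minutes. A lasting effect would need considerably more heating.

The driven coil could also click, which matters in auditory cortex. However, the forces in such a small winding at about an ampere are weak, and 40 s of faint ticking under urethane is unlikely to alter responses 5–30 min later.

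You should therefore see no systematic difference between stimulated and sham mice in their change from baseline. Both groups may drift with anaesthetic depth or time since surgery, but they share that drift, along with the weight of the coil. The comparison should correctly show no lasting effect.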